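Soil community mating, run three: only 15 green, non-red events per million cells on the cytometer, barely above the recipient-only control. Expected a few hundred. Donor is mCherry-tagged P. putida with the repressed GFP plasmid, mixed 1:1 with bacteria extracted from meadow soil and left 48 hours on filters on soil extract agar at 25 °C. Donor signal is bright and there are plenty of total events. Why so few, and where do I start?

My best bet is too few active recipients. Soil particles inflate counts, and P. putida can overgrow the rest. Check the red fraction and count an aliquot with a DNA stain. If donors or debris dominate, use fresh Nycodenz-purified cells, recount and try tenfold less donor.

Next is missed GFP. Examine a filter by fluorescence microscopy: plentiful green microcolonies point to poor resuspension or gating. Disperse thoroughly, lower the scatter threshold, and allow two or three days at 4 °C for GFP maturation.

Otherwise, suspect plasmid loss, since chromosomal mCherry stays bright regardless. Restart from frozen stock under selection.

Start by mating with plasmid-free, untagged P. putida alongside the soil sample. Plenty of green there implicates the soil preparation, while little implicates the donor or detection.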